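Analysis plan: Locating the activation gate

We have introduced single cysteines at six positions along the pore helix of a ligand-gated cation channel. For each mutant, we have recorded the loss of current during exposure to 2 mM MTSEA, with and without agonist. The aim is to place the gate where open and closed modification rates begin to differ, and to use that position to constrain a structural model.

Gate assignment will wait for a dilution series. At millimolar concentrations, modification may approach a ceiling, apparently set by slow cysteine exposure, so similar rates need not mean similar access. This behavior is sparsely documented and needs checking at every position.

For each state, we will add 0.5 and 0.1 mM measurements and regress the time constant on inverse concentration, leaving the intercept free. A substantial positive intercept indicates saturation. We will dilute until both rates respond and their ratio holds steady, and only then compare that ratio with the change in open probability.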